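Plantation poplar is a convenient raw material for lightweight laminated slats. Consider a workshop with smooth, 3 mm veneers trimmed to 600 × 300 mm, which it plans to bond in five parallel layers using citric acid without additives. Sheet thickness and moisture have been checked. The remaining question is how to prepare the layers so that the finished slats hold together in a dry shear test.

Each bond line needs acid on only one of its two surfaces. The familiar practice of coating both can leave poplar badly delaminated. Spread 24 g of 50% solution, equivalent to 134 g/m², over one side of each of four sheets. Once dried, stack them coated side up under an untreated fifth, and press at 180 °C in stages rising to 3 MPa and easing off again. Evidence against a second coat is qualitative and its cause unsettled, so a workshop can check by shear-testing otherwise identical panels with single, split and doubled doses.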